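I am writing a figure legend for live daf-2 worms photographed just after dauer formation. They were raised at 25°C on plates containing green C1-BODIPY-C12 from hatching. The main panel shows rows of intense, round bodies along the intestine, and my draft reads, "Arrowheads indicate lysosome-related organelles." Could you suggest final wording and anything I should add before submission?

Those bodies took up label while the larvae were still feeding and laying down fat. In newly formed daf-2 dauers they are mainly droplets, although lysosome-related gut granules shine brightest in late non-dauer larvae. Write, "Arrowheads indicate lipid droplets labelled by C1-BODIPY-C12 feeding in live day 0 daf-2 dauers." Before submitting, add a panel of granule-deficient daf-2; glo-4 dauers, matched for age, dye and imaging settings. Similar rows of bodies would support that legend. If they are missing, your original wording was probably right, and showing droplets will require fixed staining.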